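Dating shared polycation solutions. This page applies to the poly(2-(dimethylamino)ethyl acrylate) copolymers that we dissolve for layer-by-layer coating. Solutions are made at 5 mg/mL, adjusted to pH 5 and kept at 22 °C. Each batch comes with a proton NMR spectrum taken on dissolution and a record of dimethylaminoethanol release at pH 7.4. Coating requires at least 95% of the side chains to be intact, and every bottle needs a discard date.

Label fresh bottles for three days at most, unless measurements at pH 5 support longer.

1. Do not divide the pH 7.4 rate by 250. These polymers do not hydrolyse in proportion to hydroxide, and acidifying buys only about sevenfold at first and twentyfold later.
2. Calculate the budget as B = −ln(0.95) + ln(1 − x0), where x0 is the fraction already released, because earlier damage counts too.
3. Take B/k1 as the default limit, using the initial rate because loss is fastest then. A starting estimate of k1 is 0.016 per day.
4. To extend the date, measure the released fraction x in the actual formulation immediately, several times on day one, and daily for at least a week. Check pH each time, since the polymer can overwhelm weak buffer.
5. Plot −ln(1 − x) against time and fit slopes k1 and k2, breaking at t1, usually near one day. One average slope would hide early loss.
6. Use B/k1 if B ≤ k1·t1, and otherwise t1 + (B − k1·t1)/k2. Take upper confidence bounds on both rates and confirm with a separate batch aged to expiry, because these rates vary with formulation.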